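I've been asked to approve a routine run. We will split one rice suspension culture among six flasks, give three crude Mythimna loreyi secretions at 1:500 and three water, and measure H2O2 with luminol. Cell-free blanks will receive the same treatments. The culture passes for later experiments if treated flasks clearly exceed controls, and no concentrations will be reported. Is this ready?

The obvious worry is that regurgitant contributes peroxide of its own, but the cell-free blanks account for that. What catches my eye is unpurified material going into the detection tube. Whatever comes along with a sample can depress its signal, and these secretions do reduce luminol light, enough to conceal the burst of rice leaf strips completely.

So my treated flasks may well read low. Could that change the decision? It would have to create a false rise or wipe out a normal one. Suppression works against the treated flasks, so it cannot manufacture a pass, and responsive suspension cells still give a measurable burst at this dose. The true height of the burst may be understated, but nobody is asking for it.

I'll approve the plan as written. We will use crude secretions at 1:500, subtract starting values and matching blanks, and pass the culture if the treated flasks rise clearly above the controls.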